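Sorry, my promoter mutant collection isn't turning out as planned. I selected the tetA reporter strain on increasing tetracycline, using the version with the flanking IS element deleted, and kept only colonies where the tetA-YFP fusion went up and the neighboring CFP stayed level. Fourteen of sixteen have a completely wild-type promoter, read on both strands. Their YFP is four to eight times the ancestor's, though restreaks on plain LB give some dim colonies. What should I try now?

Measure tetA-YFP copy number, because those fourteen most likely carry tandem amplifications. These collapse by recombination without selection, which would explain your dim colonies. Deleting the IS removes one easy route to duplication, but duplications also form without repeats and can still outnumber useful promoter mutations. Level CFP only excludes events that include CFP. Since it adds no resistance, your screen would have kept any with a breakpoint between the reporters, however close they lie.

1. Run qPCR or ddPCR for tetA, CFP and a distant single-copy gene on all sixteen, the ancestor, and a few dim segregants. Grow the bright isolates at their selecting tetracycline concentration to preserve any arrays. I expect roughly four to eight tetA copies, falling toward one in the dim colonies. Include the other two isolates, since promoter mutants can be amplified too.

2. Sequence the genomes of two or three, ideally with long reads. Junctions will show whether a shared repeat is responsible, though removing it would still leave repeat-independent duplications. If tetA is single copy, look for an upstream insertion or inversion supplying a promoter outside your amplicon, then for an unlinked mutation. Transducing the reporter into a clean background distinguishes linked from unlinked causes.

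3. If amplification is confirmed, repeat the selection in a recA deletion strain, which greatly reduces array expansion. Finish any transductions first and remeasure the MIC. Plate many independent cultures in a single step at about two to four times the MIC, since gradual increases favor amplification, and keep one mutant per culture.

4. Before sequencing new candidates, passage them twice without drug and keep those that stay uniformly bright and have one tetA copy. The qPCR matters particularly in the recA strain, where any arrays that form are more stable.

If you mainly need a range of promoter variants and they needn't be spontaneous, I would go straight to recombineering a doped oligo or error-prone PCR library and sorting on YFP without tetracycline. That removes the growth advantage of amplification and gives you far more alleles.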